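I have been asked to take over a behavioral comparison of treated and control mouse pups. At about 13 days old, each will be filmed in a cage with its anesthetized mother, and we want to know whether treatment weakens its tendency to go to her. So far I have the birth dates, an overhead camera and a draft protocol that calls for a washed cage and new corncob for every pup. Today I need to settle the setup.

My latencies will only reflect attachment if the pups are willing to walk. On all-new corncob, most may freeze even with their mother right there, probably because the surroundings smell strange. Both groups would then pile up at the cutoff, or the more fearful group would look less attached.

So I need a floor that smells of home. I'll reserve soiled bedding from each litter's own cage, matching the sampling spot and days since cage change. Each trial takes 30 cc, mixed into 100 cc of clean corncob, which means 180 cc for six littermates. I'll spread it evenly so that no clump competes with the mother. Between pups I'll empty, clean and dry the cage, then lay more of the same mixture. The mother and waiting pups must stay warm.

I can't assume this ratio is the best one, so I'll pilot five-minute trials with untreated pups from several litters. If they freeze, I'll revisit the bedding first. In the analysis I'll score immobility separately, censor pups that never arrive and account for litter.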